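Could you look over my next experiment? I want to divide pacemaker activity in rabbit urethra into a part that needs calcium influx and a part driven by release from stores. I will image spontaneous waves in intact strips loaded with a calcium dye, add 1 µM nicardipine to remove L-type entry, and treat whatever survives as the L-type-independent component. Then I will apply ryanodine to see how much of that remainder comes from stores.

First check that your remainder survives a second dihydropyridine. Mouse renal pelvis keeps most of its wave frequency and propagation in 1 µM nicardipine but loses detectable waves in 1 µM isradipine, and rabbit urethra might do likewise.

Give separate strips nicardipine, isradipine, the T-type blocker TTA-A2 or vehicle, stepping tenfold from 1 nM to 10 µM against each strip's baseline. Submicromolar suppression by both dihydropyridines supports L-type dependence. If only isradipine works, drop the label "L-type-independent", assign no channel, and describe your ryanodine experiment as testing nicardipine-resistant, isradipine-sensitive waves.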